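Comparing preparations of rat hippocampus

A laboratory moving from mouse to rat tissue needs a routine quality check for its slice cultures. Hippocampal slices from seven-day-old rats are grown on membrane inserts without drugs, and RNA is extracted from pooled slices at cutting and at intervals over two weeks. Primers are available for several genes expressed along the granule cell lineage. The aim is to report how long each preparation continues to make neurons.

A transcript's stage specificity in the animal need not survive culture. In postnatal mouse slices, bulk NeuroD1 mRNA can hold steady for two weeks while granule cell production drops about 90%, so this familiar marker could pass a failing preparation.

Measure DCX and Hes5 relative to freshly cut slices instead. Expect both to roughly halve by day 3 and settle at 20–30%, which understates the loss of new neurons. These expectations rest on limited mouse evidence. For rats, count BrdU/Prox1 double-positive cells in sister slices labeled early and late, and discard any transcript that stays level while counts fall.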